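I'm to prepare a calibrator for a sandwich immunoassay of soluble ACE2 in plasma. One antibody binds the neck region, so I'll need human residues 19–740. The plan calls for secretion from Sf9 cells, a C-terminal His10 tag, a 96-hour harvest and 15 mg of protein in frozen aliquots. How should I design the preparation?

Long before anything is frozen, I'll have a working enzyme sitting in medium for days. Whatever can react during a wait tends to, leaving less of the original form even if the total holds steady. Refrigerated respiratory syncytial virus is like that: its F protein remains detectable while spontaneously refolding out of its original shape.

My vulnerable form is the tagged one. ACE2 is a zinc carboxypeptidase and probably nibbles away its own C-terminal His tag during culture. Secretion would be normal, but much of the protein would pass through the nickel column, and I'd think the cells had made little. Inhibitors at harvest couldn't restore it.

This calibrator needs epitopes and no activity, so I'll introduce T371W to obstruct the substrate pocket. At about 10 mg/L, two litres should suffice, whereas guarding the wild type with EDTA would take fifteen or more. I'll keep EDTA out of the mutant culture too, since it cuts that yield at least tenfold. Before assigning values, I'll confirm that the assay's antibodies recognise mutant and wild type equally.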